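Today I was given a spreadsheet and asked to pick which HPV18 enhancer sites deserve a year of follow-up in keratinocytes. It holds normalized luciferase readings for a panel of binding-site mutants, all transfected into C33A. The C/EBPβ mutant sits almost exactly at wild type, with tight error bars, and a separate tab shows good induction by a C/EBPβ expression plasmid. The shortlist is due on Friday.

A quick ranking would discard a site that could matter up to fourfold in keratinocytes. Activating C/EBPβ sites tend to be silent in C33A, perhaps because these cells are short of the remodelers BRM and BRG1. The induction tab cannot reassure me, since surplus factor may work indirectly.

I'll mark the site unresolved. Not every lab sees this pattern, so I'll retest both plasmids in C33A beside keratinocytes or HeLa, including a proven activating-site mutant. The site gets its rank only from cells in which that control loses activity.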